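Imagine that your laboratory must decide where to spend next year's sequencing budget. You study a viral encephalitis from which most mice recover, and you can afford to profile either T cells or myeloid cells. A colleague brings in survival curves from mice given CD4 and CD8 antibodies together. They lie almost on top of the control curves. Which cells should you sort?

A quick vote for myeloid cells would treat T cells as excluded, and these curves cannot exclude them. Remember that T cells protect, cause injury, and regulate one another. Half a response can therefore be deadlier than no response, and you could discard two populations that each affect survival.

Before you spend the money, run four groups at once: control antibody, CD4 depletion, CD8 depletion, and both. Choose numbers that can detect the single effects, and test each depletion against control by log-rank at 0.05/3. Maintain treatment, weigh daily, and measure brain virus in survivors at three weeks.

I cannot promise you a reversal. It comes from one immunodeficient model, and elsewhere losing both subsets can be worst. Check yours using the surviving proportions: S(both depleted) − S(CD4 depleted) − S(CD8 depleted) + S(control). For this interaction's approximate standard error, sum S(1−S)/n over the groups and take the square root. Then compare combined with single depletions directly, with correction.

If any depletion alters survival, weight recovery, or clearance, T cells remain candidates for your budget.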